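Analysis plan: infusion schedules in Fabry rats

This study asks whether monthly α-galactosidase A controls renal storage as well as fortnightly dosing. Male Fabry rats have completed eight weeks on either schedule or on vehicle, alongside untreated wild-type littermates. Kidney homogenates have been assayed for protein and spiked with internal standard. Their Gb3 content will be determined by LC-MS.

A quick comparison of total Gb3 could wrongly declare the schedules equivalent. In Fabry mouse kidney, the enzyme removes non-hydroxylated Gb3 but largely spares species with one or two additional ceramide hydroxyls, pulling ratios of totals toward one. That evidence is narrow and may not transfer to rats, so we will verify the pattern.

We will fix a species list from pooled vehicle and treated extracts, covering all three classes and saturated and unsaturated chains from C16 to C26. Amounts relative to internal standard and protein will be summed by class for each rat.

Before contrasting schedules, we will calculate 100 × treated/vehicle for every class and the total. If the hydroxylated classes persist, the primary result will be the monthly-to-fortnightly ratio of geometric means for non-hydroxylated Gb3, with a 95% confidence interval. If they are absent or fall in parallel, the total will suffice.

Both hydroxylated classes will be reported individually as stored substrate. Should both schedules bring non-hydroxylated Gb3 to wild-type levels, ranking will await a lower dose.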